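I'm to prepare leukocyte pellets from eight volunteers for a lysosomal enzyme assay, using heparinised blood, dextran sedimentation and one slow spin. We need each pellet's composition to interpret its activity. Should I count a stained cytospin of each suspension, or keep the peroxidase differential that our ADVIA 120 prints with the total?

The printout depends on cells keeping their identifying signal throughout preparation. Stressed cells often don't, and their numbers then seem to fall. I remember that receptor-binding probes can miss impaired T cells in tumours, probably because those cells have too few or too weak receptors.

My vulnerable signal is myeloperoxidase. Neutrophils release it even during gentle sedimentation, and this analyser calls some of the paler ones monocytes. I could end up attributing enzyme activity to monocytes that aren't there.

So I'll use the cytospin, classifying 400 cells per donor, and disregard the suspension's automated differential even if it is unflagged. The baso channel reads nuclear features and is unaffected, so it can supply the total. I'll multiply each slide fraction by the cells per pellet.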